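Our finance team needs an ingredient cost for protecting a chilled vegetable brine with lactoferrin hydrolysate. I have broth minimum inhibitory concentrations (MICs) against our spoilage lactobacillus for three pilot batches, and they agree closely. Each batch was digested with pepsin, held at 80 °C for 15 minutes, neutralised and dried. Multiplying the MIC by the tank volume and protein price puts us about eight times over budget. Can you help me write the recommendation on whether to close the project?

Hold the recommendation until you have an MIC for unheated digest. Your cost scales directly with the dose, and stopping pepsin with heat can raise the MIC by something like twentyfold, enough to reverse this decision. Agreement between batches cannot expose a loss they all share. Nor does the heat stability of lactoferricin settle it, because other fragments may supply much of the activity.

Make three fresh digests and divide each in two. Finish one portion as before. Stop the other by slowly adding 1 M NaOH, with stirring, to a steady pH of 8.0. Equalise pH and salt, freeze-dry both whole, and determine MICs on a starting-protein basis with the same endpoint. Include an enzyme blank with matching salt, and intact lactoferrin, which might do as well without the processing cost.

A heated-to-unheated MIC ratio that repeatedly reaches four points to processing damage. Recalculate the cost from the measured unheated MIC. Do not simply divide the old estimate by twenty, as that size is poorly established and may not apply to your organism. Before committing money, establish the dose in the brine itself, including any later pasteurisation.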